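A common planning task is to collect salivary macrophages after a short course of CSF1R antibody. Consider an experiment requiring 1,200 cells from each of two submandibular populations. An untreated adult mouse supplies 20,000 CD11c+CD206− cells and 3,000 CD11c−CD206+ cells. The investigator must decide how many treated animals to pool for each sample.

The usual calculation trusts one depletion factor, but shared developmental dependence on CSF1R does not guarantee equal antibody sensitivity. CD11c+ cells fall markedly, whereas CD206+ outcomes range from relative sparing to heavy loss across laboratories.

For each subset, divide required cells times a safety factor by baseline times retention. Round up and use the larger answer. Initially assume heavy loss of both: retention of 0.05 and a factor of 1.5 require twelve mice here. CD206+ retention of 0.7 would reduce that to two. Settle the number with absolute counts from treated and isotype pilot animals.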